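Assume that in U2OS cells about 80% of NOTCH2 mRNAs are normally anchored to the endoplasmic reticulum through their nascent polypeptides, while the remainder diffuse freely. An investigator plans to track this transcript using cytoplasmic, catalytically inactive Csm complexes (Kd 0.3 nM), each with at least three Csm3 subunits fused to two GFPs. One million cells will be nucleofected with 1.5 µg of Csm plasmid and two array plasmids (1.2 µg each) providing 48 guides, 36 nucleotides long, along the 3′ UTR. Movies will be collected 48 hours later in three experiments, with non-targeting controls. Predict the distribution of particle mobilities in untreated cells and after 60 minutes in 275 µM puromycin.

The obvious expectation is two mobility populations in untreated cells. About 80% of particles should be nearly stationary or confined, because their translating ribosomes are tethered to the endoplasmic reticulum, and about 20% should diffuse much faster. Puromycin releases nascent chains, so it should move transcripts from the slow population into the fast one.

The label could undo this if it blocked translation, which would remove the anchor, or made free transcripts so sluggish that they looked tethered. Blocking is unlikely because the guides bind the 3′ UTR, beyond the path of elongating ribosomes, and inactive Csm does not cut its target. The added bulk is real: at roughly half a megadalton per tagged complex, full occupancy would add around 20 to 25 megadaltons. However, diffusion depends on particle radius, which grows much more slowly than mass. A free transcript might be slowed by a rough factor of two or three, whereas membrane anchoring typically reduces mobility by an order of magnitude or more. The populations should remain distinguishable, and the same label is present in both conditions.

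Detection should also be adequate. With tight binding and at least six GFPs per complex, even partial occupancy puts dozens of fluorophores on a transcript, enough to stand out from unbound complexes in moderately expressing cells. Puromycin at 275 µM releases nascent chains within minutes, so an hour is ample.

The straightforward prediction therefore holds. Untreated cells should show a dominant slow population of roughly 80% and a fast population of roughly 20%. After puromycin, the slow population should shrink sharply and most particles should move at about the free rate, perhaps somewhat faster having shed their ribosomes. Non-targeting controls should show diffuse fluorescence with few trackable spots.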